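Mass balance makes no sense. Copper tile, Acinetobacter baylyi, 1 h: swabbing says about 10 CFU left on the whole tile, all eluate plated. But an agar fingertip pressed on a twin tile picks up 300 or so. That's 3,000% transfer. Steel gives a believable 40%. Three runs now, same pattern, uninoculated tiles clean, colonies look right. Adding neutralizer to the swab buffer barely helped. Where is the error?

The error is most likely in the denominator: on copper, swabbing can miss most of the cells that direct agar contact recovers, so 10 CFU is only a lower bound. I'd consider these causes, in order:

1. Copper-injured cells probably die during rubbing and vortexing but recover when lifted straight onto agar. This fits your thirtyfold gap and normal steel result, and neutralizer can't undo existing damage. Plate immediately on the same nonselective agar as the fingertip, ideally with 0.1% sodium pyruvate in both, but don't expect that to close the gap.
2. Cells stay stuck to the copper or trapped in the swab. Vortexing the whole tile with glass beads in neutralizer containing 0.1% Tween 80 can release them, but may also kill injured cells.
3. The pressed tile effectively gets a shorter exposure, because killing continues in the wet swab or eluate. This is less likely given your neutralizer result, but match the timings.

To separate them, swab a copper tile as usual, then press an agar fingertip onto it. Plenty of colonies means the swab left cells behind. Few colonies, with timings and agar matched, points to injury, though it doesn't prove it.

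For the next run, don't combine fingertip and swab counts in one fraction. Use quick successive presses on a single tile, for both metals, and estimate the fraction as 1 minus the ratio of each count to the previous one. Report it as transfer to agar, since skin may differ. Label any copper kill figures with the recovery method, as those based on swabbing may be 1.5 logs or more above what contact plating gives.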